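In cultured cortical neurons, knocking down Csk, an inhibitor of Src family kinases, barely changes their activating phosphorylation, pY416, in whole lysates. Yet it raises the share of pY416 that co-purifies with cell-surface proteins. A whole-lysate pY416 blot alone can therefore wrongly suggest that the kinases are unaffected.

One possible explanation is that Csk restrains the kinases mainly at the plasma membrane, so unaffected kinase elsewhere dilutes a local activation. Alternatively, knockdown may make more already active kinase bind surface proteins. Either way, detect the change by comparing a surface-protein pull-down with its input.

1. Label intact, paired knockdown and scrambled-control cultures with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C. Quench twice with 50 mM glycine in PBS.
2. Lyse without SDS to keep the kinases attached to labeled proteins. A buffer that works is 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, with EDTA-free protease and phosphatase inhibitors. Leave on ice for one hour, sonicate, and spin at 5,000 × g for five minutes at 4°C.
3. Reserve some supernatant as input. Incubate the rest with 1% streptavidin-Sepharose slurry for one hour at 4°C. Wash with 50 mM Tris, 150 mM NaCl and 2 M urea.
4. Blot pull-down and input for pY416 on one membrane, and compare the pull-down-to-input ratio between knockdown and control. Report both signals separately too, because parallel rises cancel in the ratio.

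With equal labeling, capture and loaded proportions, a higher ratio means that a larger share of active kinase associates with surface proteins. It does not distinguish local activation from increased binding.

The effect is established in embryonic mouse cortical neurons two days after transfection and plating. In other systems, first run replicate pairs, confirming that Csk falls and pull-down pY416 exceeds a no-biotin control. If pull-down pY416 rises while input barely changes, keep measuring both. If both rise similarly, whole lysates suffice. If neither rises, report no detectable change, without excluding local changes in kinase that fails to co-purify.

Whole lysates remain right for measuring total autophosphorylated kinase or cell-wide activation. Constitutively active Fyn, for example, strongly raises both signals, and the ratio misses it. But when you knock down Csk in cultured cortical neurons, measure pY416 in both the surface pull-down and its input.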